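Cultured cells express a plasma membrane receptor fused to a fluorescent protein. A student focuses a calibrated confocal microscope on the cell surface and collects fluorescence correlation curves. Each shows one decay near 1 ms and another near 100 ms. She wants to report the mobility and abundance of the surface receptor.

**1. What could produce the faster decay?**

It is too quick for lateral membrane diffusion, which makes blinking tempting. But the focus is about 2 µm deep and the membrane only about 10 nm thick. Receptor moving on intracellular membranes therefore contributes, even without free fluorophore. Fitting that motion as blinking exaggerates both the dark fraction and the surface count.

**2. Which model should she start with?**

She should add slow 2D and fast 3D diffusion, then multiply by photophysics:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

N is the apparent particle number, T the dark fraction, f the fast amplitude fraction and G∞ the offset. She fixes the axial-to-lateral ratio s by calibration, starts τT at 5–10 µs and keeps it well below τfast. Each diffusion time τD gives D = w₀²/(4τD), with w₀ the lateral focal radius. Only for equally bright species is f a molecular fraction.

**3. How should she check the assignment before batch fitting?**

Above all, she should double the pinhole diameter on a few cells. Diffusion times lengthen, while a fast time that barely changes should be treated as photophysics. Four further checks support this test:

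- Substitute an exponential for the fast term and compare weighted residuals, since adjusted R² can favor the wrong model.
- Focus toward the cytoplasm. An internal source raises f without altering either D.
- If possible, label with a membrane-impermeant dye, which should shrink f sharply.
- Blot cytosolic and membrane fractions for the tag. Full-length protein solely in the membrane fraction, without free tag, points to internal membranes.

If confirmed, the component should be called "fast intracellular diffusion." Vesicles are an unproven carrier, and the evidence covers few receptors, so each new construct or line needs checking.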